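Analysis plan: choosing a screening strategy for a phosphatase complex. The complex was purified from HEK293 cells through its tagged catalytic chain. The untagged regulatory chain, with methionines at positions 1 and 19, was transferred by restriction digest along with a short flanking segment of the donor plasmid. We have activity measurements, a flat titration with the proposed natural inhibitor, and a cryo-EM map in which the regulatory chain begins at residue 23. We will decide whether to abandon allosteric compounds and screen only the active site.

The decision will wait until the regulatory chain is shown to be complete. Donor bases may favor initiation at Met19, giving a complex that assembles normally but cannot be inhibited. We will reclone without them, retaining residue 2, and build a deliberate Met19-start control. On a high-resolution gel, intact protein should form one band about 2 kDa above that control. We will then repeat the titration with both complexes and the free enzyme. Because this mechanism is not firmly established, mass spectrometry will resolve ambiguous bands. Only data from verified full-length material will count against allosteric screening.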